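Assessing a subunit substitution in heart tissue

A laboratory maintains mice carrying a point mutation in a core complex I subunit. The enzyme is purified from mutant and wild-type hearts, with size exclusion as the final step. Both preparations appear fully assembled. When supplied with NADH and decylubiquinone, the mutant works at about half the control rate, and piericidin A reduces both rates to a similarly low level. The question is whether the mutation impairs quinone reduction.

The straightforward interpretation is sound, provided that it holds across independent preparations. NADH assays need special care in organisms possessing the alternative dehydrogenase NDH2, which can accompany purified complex I and make an inactive mutant seem active and inhibitor-resistant. Deamino-NADH is then needed to distinguish the enzymes. Mice, like other mammals, lack NDH2, so ordinary NADH is appropriate here.

For the comparison, use equal enzyme concentrations in the same lipid-containing buffer, with 200 µM each of NADH and decylubiquinone. Include paired reactions containing 1 µM piericidin A. Record A340 minus A380 and take the slope of the linear region. Specific activity, in µmol/min/mg, equals the absolute change per minute divided by the product of 4.81 mM⁻¹ cm⁻¹, the path length in cm and the protein concentration in mg/mL.

Since both enzymes are inhibited to the same baseline and the mutant lies well above it, their inhibitor-sensitive rates can be compared directly. A reproducible decrease demonstrates impaired activity. Explaining that decrease requires structural or spectroscopic evidence.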